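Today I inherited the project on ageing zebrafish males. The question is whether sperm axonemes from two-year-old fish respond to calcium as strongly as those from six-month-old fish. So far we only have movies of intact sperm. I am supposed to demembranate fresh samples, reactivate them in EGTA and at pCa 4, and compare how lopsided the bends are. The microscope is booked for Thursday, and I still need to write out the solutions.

My instinct is to add plenty of ATP to match those intact movies, but that buys speed at the cost of reactivated cells, particularly in calcium. By 150–200 µM I could have nothing to trace at pCa 4, even with movement in EGTA. That boundary is not firmly established, so Thursday begins with 50, 100, 150 and 200 µM ATP in both solutions, each with 50 µM ADP for more uniform frequencies. I will score the proportion beating and let the calcium slides decide. Both ages get whichever concentration sustains the most steady beaters there, and I will accept slow, unphysiological frequencies.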